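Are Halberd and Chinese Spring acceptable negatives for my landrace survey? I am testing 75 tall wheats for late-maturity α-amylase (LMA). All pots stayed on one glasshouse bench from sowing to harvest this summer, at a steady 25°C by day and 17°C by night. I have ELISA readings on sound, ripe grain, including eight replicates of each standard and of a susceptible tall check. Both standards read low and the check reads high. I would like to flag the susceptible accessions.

Yes, use them as you planned.

These standards become doubtful when plants grown in the warm are given a cool shock during grain filling. That sequence can amplify LMA, and tall wheats with 7B (LMA-1) resistance may then turn positive and drag the cutoff upward. In such a screen, you would base it on cultivars like Hartog and Janz, after verifying that they had stayed low. Experience differs between labs, so anyone adding a shock should compare treated and untreated standards for themselves.

Your pots, however, stayed on one bench under one regime until harvest. There was no shock, and the ordinary nightly cooling they had throughout does not count as one. Susceptible tall wheats express LMA unaided, and this is the kind of test in which Halberd and Chinese Spring were established as resistant.

You can score the data in the normal way:

1. Check the plate blanks and the agreement between duplicate wells.
2. Take the log of each optical density, keeping one value per biological replicate.
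3. Plot the controls to confirm that the two standards cluster at the bottom, well apart from the susceptible check. Your description suggests that they do.
4. Pool the sixteen values from the standards and calculate their mean and standard deviation.
5. Put the cutoff at that mean plus three standard deviations. This is only a convention, so see that it correctly sorts any material whose status you already know.
6. Flag accessions whose mean log reading exceeds it, and repeat those that fall close to the line.

You have no need to add different negatives or regrow the survey. Warmth can hide susceptibility in gibberellin-insensitive semi-dwarfs, but your panel is tall, and your high check shows that the conditions allowed expression. Report the flagged accessions as expressing LMA without induction, and give the growing temperatures with your results.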